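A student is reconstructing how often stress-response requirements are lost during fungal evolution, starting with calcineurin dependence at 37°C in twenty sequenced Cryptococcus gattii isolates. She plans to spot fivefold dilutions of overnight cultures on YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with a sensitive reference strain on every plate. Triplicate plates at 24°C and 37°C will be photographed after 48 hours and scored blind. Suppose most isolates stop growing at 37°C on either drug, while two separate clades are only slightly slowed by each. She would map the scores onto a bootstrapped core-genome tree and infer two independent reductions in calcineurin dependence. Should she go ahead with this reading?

Growth on these plates measures tolerance of two drugs, which reflects calcineurin dependence only if the enzyme is inhibited comparably in every isolate. Some alternative explanations are already weak. The 24°C plates expose general toxicity, and the vehicle plates expose poor growth at 37°C. FK506 acts through FKBP12 and cyclosporin A through cyclophilin, so a change in one binding protein would not readily explain tolerance of both.

Agreement between the drugs is less reassuring for mechanisms they share. Both are large, hydrophobic molecules that must enter the cell and inhibit the same enzyme. Lower permeability, stronger efflux or more abundant calcineurin could leave enough activity for growth on either. The sensitive reference shows that the plates contain active drug, but says nothing about inhibition inside another lineage. Such traits can be inherited throughout a clade, so a well-supported tree could show two origins of drug tolerance just as neatly as two reductions in dependence. The slight slowing fits either explanation, and genome sequences alone are unlikely to separate them.

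A further difference is that 37°C need not be equally stressful for every isolate. A more heat-tolerant clade might need calcineurin just as strongly near its own upper limit. That would restrict any broader claim about losing a stress-response requirement, but it would not invalidate a conclusion explicitly confined to 37°C.

The risk of mistaking incomplete inhibition for reduced dependence is substantial, so the evolutionary reading should wait for one addition. She should delete the catalytic subunit gene CNA1 in representatives of both tolerant clades and a sensitive relative, with complemented controls, and repeat the spotting. Deletants that still grow at 37°C would support reduced dependence, whereas failure to grow would point to drug tolerance. Until then, she can be reasonably confident only that two clades are less sensitive to these inhibitors.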